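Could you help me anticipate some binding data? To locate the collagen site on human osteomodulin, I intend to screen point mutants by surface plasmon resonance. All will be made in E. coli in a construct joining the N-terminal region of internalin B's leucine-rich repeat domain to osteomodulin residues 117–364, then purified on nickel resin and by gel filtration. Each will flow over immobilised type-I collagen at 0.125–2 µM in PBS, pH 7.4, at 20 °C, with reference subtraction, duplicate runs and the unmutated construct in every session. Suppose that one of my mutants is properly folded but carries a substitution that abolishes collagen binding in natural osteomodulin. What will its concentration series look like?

The mutant and its parent share the internalin B segment, the bacterial origin and the purification, so the comparison isolates the substitution. Shared features do not necessarily vanish from the sensorgram, however. If the internalin segment bound collagen, that signal would survive reference subtraction and give every mutant a residual response.

To disguise a non-binder, the segment would need to bind collagen about as well as osteomodulin does. There is little reason to expect that. Internalin B's repeat domain recognises the Met receptor, its heparin-binding domains lie in the omitted C-terminal region, and the portion used here serves as a folding cap. The chimera also lacks natural osteomodulin's glycans and sulfated N-terminal region, which could change absolute affinity, but their absence is unlikely to restore a contact destroyed within the retained, properly folded repeats.

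The collagen and reference surfaces also differ in excluded volume, so bulk refractive-index effects may not cancel perfectly. At 2 µM, the protein is roughly 0.08 mg/mL, giving a bulk signal of roughly 15 RU before subtraction. With matched buffer, only a small fraction of that should remain.

The mutant should therefore give essentially flat, overlapping traces from 0.125 to 2 µM, with at most small square offsets during injection and no fittable affinity. The unmutated construct in the same session should show a clear concentration-dependent response, though it may not saturate. The mutant would be reported as showing no detectable binding up to 2 µM.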